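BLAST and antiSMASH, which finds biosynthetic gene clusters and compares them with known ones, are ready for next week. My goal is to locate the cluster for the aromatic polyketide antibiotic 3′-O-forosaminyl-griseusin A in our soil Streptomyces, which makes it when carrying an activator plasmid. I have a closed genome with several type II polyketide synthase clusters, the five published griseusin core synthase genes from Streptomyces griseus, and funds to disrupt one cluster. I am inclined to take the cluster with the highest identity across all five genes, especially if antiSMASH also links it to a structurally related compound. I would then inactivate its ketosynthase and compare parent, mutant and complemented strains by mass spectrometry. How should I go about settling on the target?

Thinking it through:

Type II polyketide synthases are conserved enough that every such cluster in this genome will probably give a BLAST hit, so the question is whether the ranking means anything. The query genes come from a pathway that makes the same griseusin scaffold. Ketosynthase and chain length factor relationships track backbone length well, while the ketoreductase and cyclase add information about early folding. That should help exclude a spore pigment cluster, but what if two candidates build similar backbones? The five genes are generally inherited together, so their agreement is hardly five independent votes. Nor is an antiSMASH match independent if it rests on those same conserved genes.

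None of the queries accounts for the forosaminyl group in the compound's name. Making and attaching that sugar takes several specialized genes, which I would expect near the synthase that supplies their substrate. Their location could therefore discriminate where identity cannot. Whether the top match is actually wrong here is beyond deduction. The limited experimental evidence on such misranking is inconsistent, so I would look in this genome before trusting the order.

Search with the spinosyn forosamine proteins, and provisionally choose the complete type II cluster with strong, grouped hits and a glycosyltransferase, whatever its core rank. Should candidates share those genes, let expression that tracks production break the tie. Then disrupt and complement as planned. I consider this the better bet, although it remains a hypothesis until then.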